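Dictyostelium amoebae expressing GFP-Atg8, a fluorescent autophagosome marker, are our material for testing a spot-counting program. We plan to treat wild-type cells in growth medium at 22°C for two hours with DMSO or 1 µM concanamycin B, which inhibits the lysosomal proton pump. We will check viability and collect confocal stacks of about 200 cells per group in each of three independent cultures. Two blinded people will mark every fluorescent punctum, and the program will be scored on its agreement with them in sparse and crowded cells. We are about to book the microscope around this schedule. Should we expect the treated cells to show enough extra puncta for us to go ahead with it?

Growing Dictyostelium cells maintain basal autophagy, so there is material to accumulate without starvation. GFP-Atg8 on the inner autophagosomal membrane is delivered to lysosomes, where acid normally quenches it and proteases break down the fusion. Inhibiting the proton pump preserves fluorescence and slows clearance. Autophagosomes form over minutes, so two hours allows many rounds of formation to add to the visible pool.

Insufficient drug exposure is one possibility, since these amoebae resist some inhibitors and growth medium can reduce the free concentration. However, concanamycins enter cells readily and inhibit the pump at nanomolar concentrations, leaving a generous margin at 1 µM. The pump also serves the contractile vacuole, which raises the possibility of swelling or death. Growth medium imposes much less osmotic stress than water, the exposure is short, and viability will be checked, so this is unlikely to spoil the images.

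Some extra spots may be unquenched autolysosomes or reporter aggregates rather than new autophagosomes. That distinction would matter for measuring autophagy, but here both the people and the program are counting fluorescent puncta of any origin. Neighbouring structures may also merge, reducing the count in some cells. Confocal stacks and two blinded annotators provide a suitable reference for those difficult cases, which a counting program needs to encounter anyway. With about 600 cells per group across three cultures, even a moderate shift, added to natural variation between cells, should supply both sparse and crowded examples.

The treated cells should show enough extra puncta for this purpose. Confidence is fairly high in the direction of the change and lower in its exact size, but the test does not depend on reaching a particular fold increase. Book the microscope and go ahead with the schedule as planned.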